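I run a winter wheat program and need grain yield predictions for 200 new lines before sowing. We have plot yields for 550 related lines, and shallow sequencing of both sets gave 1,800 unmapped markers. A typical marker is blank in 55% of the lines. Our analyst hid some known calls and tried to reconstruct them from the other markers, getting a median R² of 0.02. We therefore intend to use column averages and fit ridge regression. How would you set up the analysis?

The natural first move after such a score is to settle for averages, but that may cost you accuracy. With over half the calls absent, means pull every line toward the population average. Multivariate imputation tends to gain most under these conditions, just where recovery looks worst. The reason is unsettled, but prediction pools all markers, so faint signals may add up. Let yield prediction choose the imputer.

1. Keep markers with up to about 70% missing. Dropping them usually hurts unless the rest already saturate the genome.
2. Combine all 750 lines and any genotyped relatives, leaving yields out.
3. Start from marker means. Working from least to most missing, fit a random forest regression of 100 trees to each marker's observed calls, using the other markers as predictors. Replace its gaps with unrounded predictions.
4. After each pass, calculate sum((new − old)²)/sum(new²). When this first rises, keep the previous matrix. Otherwise stop after ten passes.
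5. If this is too slow, try expectation maximization or nearest neighbors across markers. Neighbors recover calls poorly for markers lacking a partner with r² of at least 0.5.
6. Make the deciding comparison by fitting ridge regression to the mean-filled matrix and each alternative on identical, repeated folds of the 550 tested lines. Correlate predictions with held-out yields, both overall and within subpopulations, since structure can inflate the pooled figure. Compare marker filters the same way.
7. Predict the 200 candidates with the best performer. Repeat the comparison for any other trait, because the winner can change.

Your R², calculated as 1 − sum((true − imputed)²)/sum((true − mean)²), measures only genotype recovery and cannot disqualify an imputer for prediction. A gain is not guaranteed, however. The evidence mostly concerns randomly placed gaps in cereals, and step 6 will show whether it holds for yours. Even good yield predictions will not validate individual filled calls.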